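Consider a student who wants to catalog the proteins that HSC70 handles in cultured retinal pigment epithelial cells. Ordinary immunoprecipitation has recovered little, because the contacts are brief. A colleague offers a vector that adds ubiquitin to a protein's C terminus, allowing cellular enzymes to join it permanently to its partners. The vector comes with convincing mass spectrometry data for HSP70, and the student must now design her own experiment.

Her most consequential decision is to use ubiquitin with arginine in place of lysine 48 (K48R). With this substitution, HSC70 can yield on the order of a thousand partners. Without it, she should expect almost none. The colleague's data cannot settle the matter, because HSP70 works with either form.

Lysine 48 is thought to anchor chains that condemn the fusion and its cargo to the proteasome, making any bait involved in degradation suspect. That explanation remains an inference from one cell line, and she can test her own cells by running both forms.

She should build a K48R bait, a matching control without the terminal glycine pair (ΔGG), and a ubiquitin-only control. Once a blot shows a ladder for the bait but not ΔGG, she purifies about twelve samples of each under denaturing conditions. After bait normalization and imputation from the lowest 5% of intensities, enrichment is the active mean divided by the ΔGG mean. She retains reproducible hits that pass 1,000 label permutations at a 5% false discovery rate, excluding those captured by ubiquitin alone.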